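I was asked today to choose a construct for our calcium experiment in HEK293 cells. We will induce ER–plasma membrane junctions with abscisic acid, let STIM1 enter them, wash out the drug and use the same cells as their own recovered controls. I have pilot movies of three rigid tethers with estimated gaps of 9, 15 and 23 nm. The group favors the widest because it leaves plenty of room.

The recovered control is what worries me. My instinct says that a long tether dilutes its binding partners and should release easily, but that is backwards. Longer rigid spacers build contacts sooner, spread them into bigger islands, release more slowly and leave more behind. Making room for STIM1 costs me reversibility.

I will take pilot cells with similar expression and the same dose, segment the plasma membrane partner, and fit contact area fraction after washout to A(t) = P + (A_peak − P)exp(−k_off·t). P must float. My deciding numbers are the half-time, ln2/k_off, and the leftover fraction, (P − A₀)/(A_peak − A₀), where A₀ is the area fraction before drug. Even a short tether can take about an hour to fall halfway, so I may need longer movies.

I cannot simply pick the narrowest gap, which largely excludes STIM1. I will image STIM1 itself, since MAPPER labels all these spacings, and choose the shortest tether that admits enough. If that construct stays above baseline during our session, we will need separate, uninduced control cells.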